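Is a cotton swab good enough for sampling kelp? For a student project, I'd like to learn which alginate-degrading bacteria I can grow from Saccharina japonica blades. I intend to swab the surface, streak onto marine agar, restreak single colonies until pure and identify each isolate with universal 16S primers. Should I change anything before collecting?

A 16S sequence reflects whatever template enters the PCR. When DNA is extracted straight from a kelp swab, that includes chloroplast DNA from damaged host cells, which universal primers amplify. This is why washing is preferable for community profiles of frozen Saccharina japonica.

Your template will come from purified colonies. Chloroplasts do not grow on marine agar, and restreaking leaves kelp debris behind, so there will be no host DNA to compete. Go ahead with sterile swabs, and sequence your isolates with the primers you have.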